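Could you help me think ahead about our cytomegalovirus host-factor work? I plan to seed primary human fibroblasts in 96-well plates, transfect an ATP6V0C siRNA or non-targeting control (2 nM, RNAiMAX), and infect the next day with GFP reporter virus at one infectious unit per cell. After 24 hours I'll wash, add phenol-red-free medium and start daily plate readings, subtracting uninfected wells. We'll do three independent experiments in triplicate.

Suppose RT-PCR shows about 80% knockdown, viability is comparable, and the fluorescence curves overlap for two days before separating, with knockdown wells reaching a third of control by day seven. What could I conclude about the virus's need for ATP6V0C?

The timing of the separation is informative. Cytomegalovirus takes roughly three days to begin releasing substantial progeny from fibroblasts, so the first two days of fluorescence mainly reflect entry and initial gene expression. Later signal adds continued expression and secondary infection. At one infectious unit per cell, about 63% of cells are initially infected, so recruiting the remainder increases infected cell number only about 1.6-fold. A threefold gap therefore suggests either lower effective initial infection or some difference in GFP per cell, and cannot be read as a threefold change in virus yield.

The siRNA could also silence partly matching transcripts. To explain the result, this would have to reduce late fluorescence by two thirds while sparing viability and early reporter expression. That is possible with a single sequence, and a non-targeting control does not exclude it, but 2 nM is a low dose that limits such effects. The intended target is strongly reduced, and its role in the vacuolar proton pump fits the virus's reliance on endosomal and secretory membranes for assembly. An on-target effect is the likelier explanation, and an independent siRNA or resistant rescue construct would secure the attribution.

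Residual protein matters mainly for assigning the stage. One day after transfection, existing pumps may still support entry despite reduced mRNA. The early overlap therefore does not establish that entry is independent of ATP6V0C, but residual activity would tend to understate the requirement rather than create the late deficit.

The result would support the conclusion that ATP6V0C is needed for efficient cytomegalovirus replication or spread in these fibroblasts, with the observed defect arising after entry and initial gene expression. It would not show an absolute requirement or identify the affected step. Measuring viral DNA alongside cell-associated and released infectious virus would help distinguish genome replication, assembly and release.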